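Twenty minutes in a calcium chelator, I read, draws essentially no ATP through the channel CALHM6, even from macrophages full of it. Immune stimulation for a few hours does produce release that depends on it. Probably the channel stays inside until activation brings it to the surface.

I've also been reading about MAD7, a nuclease that edits Komagataella yeast poorly with the nuclear signal that serves Cas9. The host's Set7 signal usually works much better. Improved entry to the nucleus is an untested explanation, but both stories make me wary of calling something inactive before locating it.

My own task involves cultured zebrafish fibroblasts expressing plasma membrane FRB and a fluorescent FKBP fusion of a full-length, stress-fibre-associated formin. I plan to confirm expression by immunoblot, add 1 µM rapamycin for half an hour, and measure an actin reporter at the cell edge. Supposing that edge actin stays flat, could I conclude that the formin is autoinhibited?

I'd have evidence of manufacture and none of arrival, and absence gives the same blank as inactivity. My blot would say as little about location as a CALHM6 blot does, and FKBP promises no more than MAD7's signal. The barrier would be a different one, though. Stress fibres might detain my formin, as actin apparently detains full-length DAAM1, so I could be calling a competent protein autoinhibited.

I'll first watch the fusion beside free FKBP in another colour. Should rapamycin move only the latter, I'll detach the formin using 500 nM latrunculin A together with 1 µM rapamycin for about 15–20 minutes, adjusting for fish cells. After actin foci appear and the fusion reaches the membrane, I'll wash three times with rapamycin medium and image regrowth right away. An active formin should yield more edge actin than the same pulse and washout without rapamycin.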